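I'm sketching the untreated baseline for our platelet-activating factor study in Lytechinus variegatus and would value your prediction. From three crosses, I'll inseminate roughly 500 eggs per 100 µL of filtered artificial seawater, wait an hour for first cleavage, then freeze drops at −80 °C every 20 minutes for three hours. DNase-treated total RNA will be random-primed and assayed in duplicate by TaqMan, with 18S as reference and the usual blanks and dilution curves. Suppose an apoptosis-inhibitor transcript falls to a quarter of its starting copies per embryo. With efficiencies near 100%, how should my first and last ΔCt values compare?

Let's define ΔCt as target Ct minus 18S Ct and ask what besides the target could move it. Could 18S drift during development? The egg carries a huge maternal ribosome stock, and over these few hours the embryo divides without growing and makes comparatively negligible rRNA. We would need a twofold change to shift ΔCt by one cycle, which is implausible here.

Now we take the handling. Seawater brings salts into the extraction, and freezing ruptures cells, exposing RNA to nucleases on thawing. Every drop carries the same salt load, however, and thawing directly into lysis reagent limits degradation, so we have little reason to expect a time trend. Differences in embryo number or overall recovery cancel against 18S. Changing poly(A) tails after fertilization could bias oligo-dT priming, but we are random-priming total RNA, so tail length hardly matters.

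We therefore expect the last ΔCt to be about two cycles higher than the first, because a fourfold loss costs two doublings. If we start at 15, for example, we end near 17, giving ΔΔCt of +2 and relative abundance of 0.25 against the first frozen sample.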